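If a product has left the water, must it be in the solvent? When bacterial surfactants are extracted at the wrong acidity, nearly all the product can leave the water while much of it never reaches the solvent. It is probably caught in a protein layer between them. So a reassuring sign can accompany a large loss into a place that nobody samples.

Carry that thought to a centrifuge.

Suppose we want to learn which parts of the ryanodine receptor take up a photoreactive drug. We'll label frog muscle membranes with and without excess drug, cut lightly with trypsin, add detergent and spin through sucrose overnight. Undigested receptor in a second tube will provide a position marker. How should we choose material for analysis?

Our tempting extract is the receptor peak, and our reassuring sign would be that it matches the marker. But a complex can lose an eighth of its mass and shift by only about one fraction in twenty. In mammalian receptor tagged with an ATP analog, one heavily labeled fragment can stay near the top, probably released by detergent, and the same might happen with our frog receptor and drug. Miss such a piece, and we credit its neighbors with too much of the label.

So put every fraction, and the pellet, on gels. Find the bands that excess drug suppresses, and identify them by mass spectrometry, because other labeled proteins may lie among ours. Then compare with labeled, purified receptor, digested and loaded without a spin, before saying where the label lies.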